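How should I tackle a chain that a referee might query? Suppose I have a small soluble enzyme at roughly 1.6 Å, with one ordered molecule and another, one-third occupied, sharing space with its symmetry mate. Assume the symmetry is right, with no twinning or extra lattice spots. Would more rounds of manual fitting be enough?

Move the rebuilding into a temporary, clash-free tripled cell, because your current maps superimpose two weak densities. Use three translated ordered molecules and one overlapping molecule, all fully occupied. If tripling c, reindex as (h, k, 3l). Flag all reflections, keeping existing free-R assignments. REFMAC5 separates the densities by calculating the missing two-thirds from your model, which adds no evidence, so validate carefully.

Then collapse, reset that molecule to 0.33, and refine against the original data. If R-free and difference density support it, submit this model. If they don't, correct the offending residues first.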